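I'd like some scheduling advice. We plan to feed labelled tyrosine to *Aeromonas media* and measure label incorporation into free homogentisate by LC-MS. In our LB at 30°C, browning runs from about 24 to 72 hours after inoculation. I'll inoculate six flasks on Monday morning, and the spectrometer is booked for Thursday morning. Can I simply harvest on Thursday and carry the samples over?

Your booking is deciding when you sample a compound that is both made and consumed. Such pools can swell early and then empty, leaving a late harvest with nothing to show. In fly larvae, blocking fat export with defective dynamin fills the gut with droplets within hours, yet few remain a day later, possibly because uptake also fails.

Your equivalent of those droplets is free homogentisate, which probably oxidizes on its way to pigment. By Thursday you may have no peak from which to calculate an isotope ratio, and the labelled tyrosine would be wasted.

Keep the booking and move the harvest. Homogentisate peaks at first visible browning and can be very low twelve hours on, long before darkening ends. Watch the flasks from Monday evening and sample each as it first colours, probably on Tuesday morning. Spin at 16,000 × g for ten minutes, add a tenth volume of glacial acetic acid to the supernatant, spin again and hold it at −20°C until Thursday.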